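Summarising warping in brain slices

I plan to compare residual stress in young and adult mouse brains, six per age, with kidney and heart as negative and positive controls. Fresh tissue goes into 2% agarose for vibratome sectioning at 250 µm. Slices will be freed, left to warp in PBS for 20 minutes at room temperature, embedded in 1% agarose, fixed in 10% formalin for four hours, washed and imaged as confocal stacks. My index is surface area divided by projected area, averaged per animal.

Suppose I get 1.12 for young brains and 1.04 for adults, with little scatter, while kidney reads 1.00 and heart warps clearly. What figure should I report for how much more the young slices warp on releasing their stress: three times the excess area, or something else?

A flat slice has an area ratio of 1, and for gentle warping the excess grows with the square of the surface slope. Formalin could distort a free slice, but yours are held in agarose before fixation, and uniform shrinkage cancels in the ratio. Flat kidney and warped heart also argue against fixation creating or erasing the shapes.

So yes, report three times the excess area, 12% versus 4%, with a confidence interval based on the six animals per age. That corresponds to roughly 1.7 times the typical slope, or 1.7 times the height relative to width for similar shapes. Keep the claim about deformation, since stress also depends on stiffness.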